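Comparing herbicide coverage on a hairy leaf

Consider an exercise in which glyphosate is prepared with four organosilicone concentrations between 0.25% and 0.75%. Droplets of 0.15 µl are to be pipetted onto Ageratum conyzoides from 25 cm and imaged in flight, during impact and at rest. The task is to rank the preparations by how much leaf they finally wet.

The customary index is the spreading factor, or spread diameter divided by pre-impact diameter, but here it points the wrong way. Across this concentration range, pipetted glyphosate on Ageratum gains roughly a tenth to a third in wetted area while its factor declines. Air bubbles enlarge some of the falling droplets and most likely account for the decline.

First film about 20 droplets at each extreme of concentration. Look for bubbles and compare the diameters with (6V/π)^(1/3), which is 0.660 mm for a liquid volume V of 0.15 µl. Agreement without bubbles leaves the factor usable for impact dynamics. Disagreement without bubbles requires checking the scale and weighing a batch.

Where bubbles occur, try excluding those droplets or changing the pipetting, and repeat at a weighed volume. This matters even when measuring area, since a bubbly droplet can land as a film that bursts widely. If the intended spray also has bubbles, retain them and express area per liquid volume.

Finally, rank the preparations by footprint area at one liquid volume, release height and time after settling.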